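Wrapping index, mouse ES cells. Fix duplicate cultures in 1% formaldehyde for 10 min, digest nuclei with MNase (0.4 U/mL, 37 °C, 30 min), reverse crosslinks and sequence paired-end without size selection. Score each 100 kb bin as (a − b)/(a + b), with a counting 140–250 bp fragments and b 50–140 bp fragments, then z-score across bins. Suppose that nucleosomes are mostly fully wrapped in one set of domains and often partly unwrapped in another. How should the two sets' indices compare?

A fully wrapped nucleosome protects about 147 bp, so it usually contributes to the long class, with or without some linker. When its DNA ends lift away, MNase can trim further, leaving roughly 90 to 130 bp. The index equals twice the long-fragment fraction minus one, so unwrapping lowers it. Because it is a proportion within each bin, copy number and sequencing depth largely cancel.

Digestion extent deserves consideration, because longer treatment also trims fully wrapped particles, and the cutoff lies close to the core length. However, both sets of domains are digested in the same tube. A general increase in trimming lowers both raw indices, and z-scoring removes a common shift or change of scale without altering their order. Erasing the contrast would require digestion so slight that exposed ends were rarely cut, or so extensive that nearly all cores fell below 140 bp. Nothing given suggests either extreme, and both would be obvious in the fragment-length distribution.

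Regional differences in AT content or in short footprints from other proteins would not cancel in the same way. They could shift individual bins, but to reverse the result they would have to favour short fragments in the wrapped domains strongly enough to outweigh frequent unwrapping across roughly 500 nucleosomes per bin. That is unlikely for the substantial difference supposed here.

The mostly fully wrapped domains should therefore have higher indices, generally positive after z-scoring, and the often unwrapped domains lower, generally negative ones. For illustration, long-fragment fractions of 80% and 50% give raw indices of 0.6 and zero. The z-scores describe wrapping relative to the genome average, so a negative value need not mean that short fragments predominate. Fragments of exactly 140 bp should be assigned to only one class.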